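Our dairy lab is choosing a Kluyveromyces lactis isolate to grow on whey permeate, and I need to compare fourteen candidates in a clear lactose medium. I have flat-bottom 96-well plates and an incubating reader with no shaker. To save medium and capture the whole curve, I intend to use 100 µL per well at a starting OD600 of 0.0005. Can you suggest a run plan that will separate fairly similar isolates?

Increase both the inoculum and the volume. Settling yeast seeded that lightly grow as islands, and the reader's narrow beam samples a different arrangement of islands in each well. Replicates can then diverge far more than cell counts predict, obscuring modest differences between isolates.

1. Measure log-phase cultures in an ordinary spectrophotometer and aim for a final OD600 near 0.01, so that growth merges into one layer.
2. Fill wells to 200 µL. At lower volumes, cells tend to pile up centrally and around the rim.
3. These settings are borrowed from baker's yeast and need checking for your species. Run 0.003, 0.01 and 0.03 in at least four wells each, reading every 20 minutes.
4. Examine the wells a day later. Separate colonies mean you need more cells, mounds mean more volume or fewer reads, and bare centers mean gentler, more complete mixing.
5. Screen all fourteen at the lowest density that produces both a uniform layer and agreeing replicates.

K. lactis relies heavily on oxygen, so check your ranking in shaken flasks before committing to an isolate.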